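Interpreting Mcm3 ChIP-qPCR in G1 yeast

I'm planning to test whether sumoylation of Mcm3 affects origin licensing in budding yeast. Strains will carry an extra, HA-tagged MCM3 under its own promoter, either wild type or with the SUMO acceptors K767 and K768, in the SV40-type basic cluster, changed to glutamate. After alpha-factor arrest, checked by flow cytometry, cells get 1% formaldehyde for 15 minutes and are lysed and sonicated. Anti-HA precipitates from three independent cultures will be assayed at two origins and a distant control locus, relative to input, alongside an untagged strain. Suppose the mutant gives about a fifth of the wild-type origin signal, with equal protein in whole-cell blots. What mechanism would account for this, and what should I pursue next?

That SV40-type basic cluster is Mcm3's nuclear localisation signal, which works with a signal on Mcm2 to import Mcm2–7. Importin α binds such sequences through their positive side chains, so replacing two core lysines with glutamate should cripple it.

The likeliest mechanism is therefore failed nuclear import. Complexes containing the mutant would stay largely cytoplasmic, which could easily cut origin signal fivefold while leaving whole-cell blots unchanged. Untagged endogenous Mcm3 would still license origins, so the cells could grow normally. The result would not establish a role for SUMO.

First compare localisation by anti-HA immunofluorescence in arrested cells. Then append a strong SV40 signal to both constructs, confirm nuclear accumulation and repeat the ChIP. Restored origin binding would mean that import explains the defect and that sumoylation at these sites is dispensable for loading.

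To test SUMO more cleanly, use K767R/K768R with that added signal, since even arginine can weaken import here, and confirm reduced sumoylation. Pursue a licensing mechanism only if nuclear mutant protein still loads poorly.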